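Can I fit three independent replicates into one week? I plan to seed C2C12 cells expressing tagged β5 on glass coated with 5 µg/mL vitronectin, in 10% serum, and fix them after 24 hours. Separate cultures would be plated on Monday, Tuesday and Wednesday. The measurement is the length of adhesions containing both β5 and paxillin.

Best answer: A short incubation on a receptor's known ligand raises the question of whether the structure will exist in time, since binding can long precede assembly. That matters for large αVβ5 networks, which take about ten days on vitronectin. People who need those within three days use fibrillar collagen I, and outline them by integrin and stonin1 because they are mostly clathrin-free.

Your structures contain paxillin, however, which makes them focal adhesions, and vitronectin supplies those at one day. Keep the coating and the schedule. Fix on Tuesday, Wednesday and Thursday, measure the double-positive adhesions with the same settings throughout, and treat each culture as one replicate.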